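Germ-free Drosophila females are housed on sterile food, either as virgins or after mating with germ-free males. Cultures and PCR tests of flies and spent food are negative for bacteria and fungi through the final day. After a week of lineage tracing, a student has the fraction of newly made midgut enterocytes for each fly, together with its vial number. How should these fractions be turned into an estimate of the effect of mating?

Let baseline replacement be b, and let mating add m. On ordinary food, microbial slime in virgin vials can add a stress contribution s, making the mated/virgin ratio (b + m)/(b + s) and hiding the response.

These flies and their food remained germ-free, so s is zero. The ratio reduces to 1 + m/b, and extra preservative is unnecessary.

Proceed with the usual analysis. Average the fractions within each vial, divide the mean of the mated vials by that of the virgin vials, and calculate a confidence interval with vials as replicates.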